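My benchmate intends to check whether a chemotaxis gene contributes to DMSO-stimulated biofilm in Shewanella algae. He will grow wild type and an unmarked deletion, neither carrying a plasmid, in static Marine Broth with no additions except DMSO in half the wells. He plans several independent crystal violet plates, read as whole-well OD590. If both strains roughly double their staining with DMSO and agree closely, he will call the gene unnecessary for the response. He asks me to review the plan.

A hasty reading of matching totals wrongly clears a gene when an empty vector has concealed the difference. That happens in static Shewanella algae complementation assays, where empty pSRK-Km raises baseline biofilm enough to hide a roughly twofold DMSO response.

His strains carry no plasmid, and his medium has no antibiotic or inducer. There is therefore no vector-driven ring to swamp the signal, and no vector or accompanying additive to weaken the response. His comparison is sound under either explanation of the masking.

He should stain as planned, dissolve each whole well in 30% (v/v) acetic acid and read OD590. After subtracting blanks, he should divide each strain's mean with DMSO by its mean without DMSO, and compare those ratios across the independent plates. A doubling in both strains would directly show that the response survives the deletion.

I would approve the plan unchanged. With closely matching increases, he should report that the gene is not required for DMSO-stimulated biofilm under these conditions.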